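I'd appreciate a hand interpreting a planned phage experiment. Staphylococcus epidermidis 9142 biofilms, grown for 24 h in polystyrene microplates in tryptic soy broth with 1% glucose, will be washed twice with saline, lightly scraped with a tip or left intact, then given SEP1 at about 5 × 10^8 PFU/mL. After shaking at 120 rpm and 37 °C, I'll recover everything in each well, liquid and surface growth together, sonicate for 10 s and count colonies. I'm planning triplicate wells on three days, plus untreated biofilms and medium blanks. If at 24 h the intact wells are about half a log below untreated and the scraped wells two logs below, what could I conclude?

I'll start with what the tip does besides opening the biofilm. It detaches cells, which could mimic killing if they were discarded. But the saline washes come before scraping, and both liquid and surface growth are harvested, so detached cells are still counted. To explain the extra 1.5 logs, the tip would have to carry away or kill about 97% of the population, which is implausible for light scraping. Scraping some of the untreated wells would confirm this cheaply.

Next I think about the glucose, polystyrene and sonication. The first two encourage sticky, adherent growth, and 10 s of sonication may leave clumps that each yield one colony. Yet scraping followed by shaking should, if anything, improve recovery and dispersal, raising counts in the scraped wells. That works against the observed difference. Acid from glucose fermentation could hinder the phage, but both groups start with the same growth and washes.

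Finally, the phage remains active during harvest, when sonication exposes previously sheltered cells. At this titre, a wait of several minutes could cost an appreciable fraction of the colonies, enough to contribute to a half-log drop, so I would dilute immediately into cold buffer or inactivate free phage. It is a poor explanation for the thirtyfold gap, though. Both groups receive the same dose and sonication, and substantially more phage in the scraped wells would itself imply more infection during incubation.

I would conclude that SEP1 has little net effect on intact 9142 biofilms at 24 h and that mechanical disruption makes the population much more susceptible, leaving about 1% of the untreated count rather than about 30%. That supports protection by the intact biofilm structure. Restricted access through the matrix is a likely explanation, although this experiment does not separate it from physiological changes in the released cells.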